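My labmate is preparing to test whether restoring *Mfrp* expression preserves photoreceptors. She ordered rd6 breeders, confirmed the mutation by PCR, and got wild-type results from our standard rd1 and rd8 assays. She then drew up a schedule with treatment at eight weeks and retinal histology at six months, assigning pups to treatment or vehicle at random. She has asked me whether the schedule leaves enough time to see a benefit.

The schedule assumes that photoreceptors remain at eight weeks. Purchased rd6 stock can harbor *Pde6b* rd10, whose homozygotes can lose the outer nuclear layer by six weeks, leaving nothing to rescue. Her rd1 assay examines exon 7 and cannot see it. She should Sanger sequence exon 13 for c.1678C>T in every breeder and pair only noncarriers. She should then scan the first litters by OCT at four and six weeks, since detachment or severe thinning can expose mutations she has not tested for. After that, she can fix the treatment age.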